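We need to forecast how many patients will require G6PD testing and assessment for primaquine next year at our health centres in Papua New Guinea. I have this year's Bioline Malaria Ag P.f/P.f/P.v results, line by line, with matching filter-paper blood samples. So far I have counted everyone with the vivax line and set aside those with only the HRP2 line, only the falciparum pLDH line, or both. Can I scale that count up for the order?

First retrieve the patients with only the falciparum pLDH line. Ovale, which relapses, and malariae both appear to produce that result most of the time, so your order could fall short. Reclassify them as "malaria, species unresolved", without defaulting to falciparum. Run four-species PCR on their filter papers, add confirmed ovale and any further vivax to your forecast, and invite those patients back for assessment. Malariae needs no relapse prevention. Evidence for ovale is sparse and laboratories' findings conflict, so use your PCR results to check what this line means locally.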